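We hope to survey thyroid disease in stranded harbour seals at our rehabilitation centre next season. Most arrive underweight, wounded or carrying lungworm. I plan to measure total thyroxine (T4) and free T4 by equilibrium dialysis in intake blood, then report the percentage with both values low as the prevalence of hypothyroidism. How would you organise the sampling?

Add a second sample after recovery, before release, whatever the first showed. In acutely ill dogs with low total T4, dialysis free T4 can read low without hypothyroidism. That is a reason to check whether your intake count would partly measure illness in seals.

Even the canine rates vary between laboratories, so establish your own. Take about 20 seals with low intake total T4 that prove normal for their age after recovery, and count how many had low intake free T4. Estimate prevalence from recovery samples, and report seals never resampled separately.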